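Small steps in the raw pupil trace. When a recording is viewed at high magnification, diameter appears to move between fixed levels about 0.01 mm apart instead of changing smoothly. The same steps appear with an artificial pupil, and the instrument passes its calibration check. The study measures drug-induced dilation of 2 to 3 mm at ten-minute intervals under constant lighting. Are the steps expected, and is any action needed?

Yes, the steps are expected, and no corrective action is needed. They are quantisation: the instrument reports diameter in finite increments, set by its camera resolution or by rounding in the output. Their appearance with an artificial pupil confirms that they come from the instrument, and they are consistent with a passed calibration.

A 0.01 mm step is at most 0.5% of a 2 to 3 mm dilation, and much smaller than the pupil's natural fluctuations. Carry on with the study, taking the mean or median of a few blink-free seconds at each time point, and state the resolution in the methods.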